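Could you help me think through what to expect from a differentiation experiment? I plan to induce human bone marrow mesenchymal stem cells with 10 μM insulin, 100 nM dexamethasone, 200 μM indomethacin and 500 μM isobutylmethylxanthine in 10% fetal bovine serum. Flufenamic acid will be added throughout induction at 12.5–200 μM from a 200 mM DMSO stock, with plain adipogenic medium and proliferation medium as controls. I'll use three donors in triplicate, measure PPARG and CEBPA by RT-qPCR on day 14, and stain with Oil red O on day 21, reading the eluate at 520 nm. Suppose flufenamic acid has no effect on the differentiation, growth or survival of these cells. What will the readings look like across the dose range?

I start with the fact that this style of induction and staining grew up around mouse preadipocytes, which convert quickly and fairly uniformly. Human marrow cells respond more slowly and patchily, but the indomethacin and 21-day culture accommodate that. They still induce PPARG and CEBPA and store neutral lipid, which is what the readouts need. Donors will differ in amplitude, so I would compare doses within each donor.

I next wonder about the unmatched DMSO, which rises from about 0.006% to 0.1%. It would have to alter adipogenesis appreciably to create a false trend, and that is unlikely at these levels, although equalising it is easy.

Could the drug itself add signal? Flufenamic acid is lipophilic, but it absorbs in the ultraviolet and should contribute essentially nothing at 520 nm. At 200 μM in serum-containing medium it should also remain dissolved, so I would not expect dye-trapping deposits.

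I therefore expect flat readings from 12.5 to 200 μM. Day 14 PPARG and CEBPA and day 21 Oil red O absorbance should match plain adipogenic medium within ordinary scatter. All induced groups should sit clearly above proliferation medium, which will show low transcript levels and some background staining.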